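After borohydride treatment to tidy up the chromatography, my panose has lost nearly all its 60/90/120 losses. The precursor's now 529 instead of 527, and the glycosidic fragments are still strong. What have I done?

You've reduced panose to its alditol, panitol, which is exactly what borohydride should do. The shift from 527 to 529 is the two added hydrogens, and nothing is wrong with your sample or instrument.

The 60, 90 and 120 Da losses from sodiated sugars arise mainly by retro-aldol reactions, which need the reducing ring to open and expose a carbonyl. Reduction removes that carbonyl, so the same change that merges your anomer peaks also shuts down those losses. Glycosidic cleavage doesn't need it, which is why those fragments remain strong.

There's no practical way to reverse this, so use fresh, unreduced panose for the linkage spectra. If it's pure, simply infuse it at around 10 µM in 50% methanol. If you need the separation, accept the two anomer peaks, or try warming the carbon column to around 60 to 70 °C, within its limits, to help them merge. For future samples, reduce only half, giving you one portion for tidy chromatography and another for linkage work.

If the reduced material is all you have, try MS3 on the 365 fragment. That ion has lost the glucitol end and has a new reducing end, so it should show the 60, 90 and 120 losses of the 6-linkage. Keep the isolation window narrow enough to exclude 367, which still contains the glucitol.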